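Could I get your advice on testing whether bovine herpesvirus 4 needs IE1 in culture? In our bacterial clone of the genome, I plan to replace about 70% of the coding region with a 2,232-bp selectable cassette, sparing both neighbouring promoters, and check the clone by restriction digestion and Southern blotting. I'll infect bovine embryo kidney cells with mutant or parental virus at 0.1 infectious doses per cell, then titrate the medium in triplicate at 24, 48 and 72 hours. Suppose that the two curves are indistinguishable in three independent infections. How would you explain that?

A mutant genome entering a kidney cell reaches the nucleus unable to make intact IE1, but still encodes IE2/Rta, the principal activator of lytic transcription. At this multiplicity, only about a tenth of the cells are initially infected, so progeny must enter fresh cells and start again without IE1. A substantial defect should therefore accumulate and appear at 24 or 48 hours, even if the curves later share a plateau.

The cassette could disturb neighbouring genes, or cloning could introduce an unnoticed mutation. However, such changes would usually impair growth. To produce matching curves, they would have to compensate almost exactly for losing IE1, which is unlikely, particularly with both promoters spared and the genome structure checked.

A surviving IE1 fragment could conceivably retain activity, but full function after losing 70% of the coding region is also improbable. Reconstitution from a verified bacterial clone likewise leaves little opportunity for parental virus to supply the protein.

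The best explanation is that IE1 is dispensable for productive replication in bovine embryo kidney cells under these conditions, with IE2 and host factors sufficient to drive the cycle. It may still matter in other cell types, in latency or reactivation, or against immune defences in cattle.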